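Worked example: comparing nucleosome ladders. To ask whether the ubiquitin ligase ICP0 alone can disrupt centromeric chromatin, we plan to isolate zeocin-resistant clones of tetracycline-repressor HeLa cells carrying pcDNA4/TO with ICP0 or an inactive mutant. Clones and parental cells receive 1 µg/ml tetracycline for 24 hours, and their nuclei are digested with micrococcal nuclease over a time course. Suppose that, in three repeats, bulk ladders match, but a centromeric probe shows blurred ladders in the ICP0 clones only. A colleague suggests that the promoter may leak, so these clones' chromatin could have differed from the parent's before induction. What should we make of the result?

Your colleague is right that tetracycline-controlled promoters can leak, but consider what would be leaking: ICP0 itself. If that altered centromeres before induction, ICP0 would still be the cause, and only the timing would change. Substantial leak is also unlikely to persist, because ICP0 interferes with cell division and growing out clones selects for tight repression.

To undermine your conclusion, the clones would need a centromeric abnormality unrelated to ICP0 activity. That could happen in one odd clone, but it is unlikely to recur across ICP0 clones while sparing the mutant clones, which went through the same selection and tetracycline treatment. Unequal digestion or general chromatin breakdown is also a poor explanation, since either should show in the bulk ladders across your time course.

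You can reasonably conclude that ICP0, without other viral proteins, disrupts the regular nucleosome organisation of centromeric chromatin, and that this depends on its activity, given comparable expression of the mutant. The blurring does not by itself show that nucleosomes are lost or that ICP0 acts on them directly. An uninduced sample of each clone would establish whether the change arises within the 24 hours, but your main conclusion does not depend on it.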